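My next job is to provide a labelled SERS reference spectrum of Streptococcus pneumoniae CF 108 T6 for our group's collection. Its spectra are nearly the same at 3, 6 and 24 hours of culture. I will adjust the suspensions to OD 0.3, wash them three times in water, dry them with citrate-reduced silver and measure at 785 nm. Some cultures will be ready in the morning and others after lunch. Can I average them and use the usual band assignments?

I would worry about averaging if culture age changed which molecules dominated. That happens with washed, dried Pseudomonas aeruginosa PAO1, where pyocyanin takes over at 6 hours but is insignificant at 3 and 24. An average across those harvests would blend different patterns.

My isolate keeps essentially one spectrum over that whole span, and its density will already be matched. Pneumococcus does not make pyocyanin either. A pigment standard or another time course would add nothing to this job.

So I will collect the cultures as they become ready within that window and follow the normal preparation. The three washes stay, as medium can resemble bacterial bands. I will mix each pellet with colloid, spot it promptly on foil, let it dry and record several positions around the ring.

After baseline correction and normalisation, I will average the morning and afternoon spectra together. I will label them in the usual way, including guanine-, adenine- and uracil-related bands where they appear near 663, 735 and 799 cm⁻¹, and file the result as our reference.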